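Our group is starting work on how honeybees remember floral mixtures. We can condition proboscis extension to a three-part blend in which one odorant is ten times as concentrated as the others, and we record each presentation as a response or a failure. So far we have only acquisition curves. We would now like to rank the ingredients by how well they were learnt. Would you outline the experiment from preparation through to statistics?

The customary test presents each ingredient at its training concentration, but this can conceal unequal learning. A strong stimulus elicits extension even from a weak memory, pushing all scores to the ceiling. Equalising the test concentrations will not help if they remain high. What matters most is adding a shared, much weaker level.

1. Make an identical dilution series for every odorant, extending at least tenfold below the weakest training concentration. If you train at 1:10 and 1:100, prepare those plus 1:1000, where differences are likeliest to emerge.
2. Establish with separate bees that each odorant can be learnt and discriminated at the bottom level. Otherwise, failure to smell it could pass for failure to learn it.
3. Try the series in your own apparatus, since solvents alter release. If all ingredients equal the blend, dilute again. If all fail, choose a level in between.
4. Condition at least 30 bees per blend, with three rewarded trials at ten-minute intervals and a fourth next morning.
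5. Deliver ingredients unrewarded, working upwards in concentration and randomising their order within levels. Separate tests with rewarded blend trials to counter extinction, feeding for just 0.5–1 second so bees stay hungry. Retain bees that continue answering the blend, and document exclusions.
6. Repeat with each odorant dominant, and with equal proportions. An advantage caused by concentration should follow whichever dominates.
7. Run Cochran's Q, then McNemar tests of each ingredient against the blend at 0.05/k for k comparisons. Publish the proportions, because nonsignificance does not demonstrate equal learning.

Ascending tests give bees extra training before the stronger stimuli, so assign separate groups to each dilution if you need to disentangle those effects. The evidence for these dilutions is narrow, which makes your pilot important. Your ranking will apply only to this blend, and learning of the odorants alone will not reliably predict it.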